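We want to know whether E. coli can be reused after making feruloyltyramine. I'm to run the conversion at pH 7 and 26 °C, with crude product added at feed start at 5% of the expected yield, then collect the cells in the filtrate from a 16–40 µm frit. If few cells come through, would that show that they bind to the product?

What passes a filter depends on the cake as well as the pores. Starting a precipitation on added solid may produce many small particles, and a tight bed can hold things back without binding them.

Our crude addition is a seed, and the little evidence available says that seeded feruloyltyramine broth clogs, probably for that reason. Cells could simply be stranded above the blockage, and I might abandon reuse over an adhesion that doesn't exist.

I'll run without the addition, letting the product supersaturate and nucleate unaided. Seeding would remove the spike, but the cells would still suffer their temporary respiration drop, and the titer would be no higher. I'll filter immediately after harvest and compare cell counts in broth and filtrate. Binding becomes worth investigating if cells stay behind in a freely draining cake.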